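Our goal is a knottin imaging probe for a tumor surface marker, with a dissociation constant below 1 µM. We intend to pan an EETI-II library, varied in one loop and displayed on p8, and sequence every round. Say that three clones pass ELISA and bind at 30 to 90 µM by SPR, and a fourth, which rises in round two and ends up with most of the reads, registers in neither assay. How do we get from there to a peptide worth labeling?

Panning can retain a binder that is too weak for routine screening to detect. A negative ELISA or SPR result is therefore compatible with either weak binding or none, and neither assay measures room for improvement. In p8 knottin selections, a dominant clone that fails both can give submicromolar descendants. That is known for just one clone against one target, so treat it as a reason to test your fourth clone.

A binder's recovery should require the marker and exceed that of plain scaffold. Pan equal inputs of both phage once, with and without marker, and titer unamplified so that growth cannot affect the count. Drop the clone if it fails. If it passes, mature it beside the 30 µM hit, since the test shows binding without ranking parents.

Your library explored only one loop, so the others remain to be searched. Substitute NNK singly at every non-cysteine position, pooling oligos equally. Select once in solution at 200 nM biotinylated marker and once on solid phase at 20 nM.

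A residue starting at frequency F0 can rise by at most 1−F0 or fall by at most F0. With final frequency F1, gains therefore scale as (F1−F0)/(1−F0) and losses as (F1−F0)/F0.

Use these scores to design separate NNK libraries of the untouched loops, still on p8. Add one varying the original loop with parent-biased 70:10:10:10 mixtures, which mutate each residue about half the time. Run one solution and three solid-phase rounds.

Next, demand monovalent binding. Transfer about ten leaders to p3 and retain those exceeding twice BSA background in ELISA. From each, build one library fully randomizing a secondary loop with residue preferences and another softly randomizing the original loop. Run one solution and four solid-phase rounds.

The probe must work off phage, and you should expect mostly micromolar descendants. Synthesize and fold several per lineage, and choose the one to label by SPR.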